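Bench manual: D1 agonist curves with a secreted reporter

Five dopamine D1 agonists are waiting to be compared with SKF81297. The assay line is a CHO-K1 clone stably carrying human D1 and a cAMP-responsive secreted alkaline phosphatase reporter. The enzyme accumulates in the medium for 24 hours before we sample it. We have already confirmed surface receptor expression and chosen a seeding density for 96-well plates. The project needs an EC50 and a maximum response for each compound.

Run standard concentration-response curves. A cumulative readout can mislead when the host supplies the receptor's ligand, as appears to happen in dopamine-releasing PC12 cells engineered to express D1. Those cultures need receptor blockade during growth, followed by washout and dopamine depletion during testing. Our host is CHO-K1, an ovary-derived line that does not synthesize and store dopamine, so plain vehicle wells are the right baseline.

1. Expand the clone in its normal selection medium. Leave out haloperidol, which would have no endogenous dopamine to block and could weaken agonist responses through carryover.
2. Plate at the established density and allow attachment overnight. Even seeding matters because reporter output depends on cell number.
3. Replace the medium with fresh assay medium to remove enzyme secreted before dosing. Reserpine is unnecessary, as there are no dopamine stores to empty.
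4. Add each compound in triplicate across a range wide enough to define both plateaus. Hold the solvent concentration constant so that only the agonist varies.
5. Put vehicle wells, cell-free blanks and an SKF81297 curve on every plate. These give the basal output, the medium background and a common reference.
6. Include agonist wells with SCH-23390. Loss of the response with this antagonist supports action through D1.
7. Sample at 24 hours, heat the samples as the kit directs to inactivate other phosphatases, and read within the linear range so that strong responses are not flattened.
8. Calculate percent response as 100 × (compound − vehicle) / (maximal SKF81297 − vehicle). This puts all plates on one scale.
9. Fit a four-parameter logistic curve to obtain each EC50 and maximum. Repeat on separate days, because wells on one plate do not capture variation between cultures.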